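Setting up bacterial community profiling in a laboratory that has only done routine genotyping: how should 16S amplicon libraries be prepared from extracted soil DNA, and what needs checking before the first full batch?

I'd use a two-step PCR targeting V4 with the updated 515F/806R primers, and outsource sequencing as 2 × 250 bp Illumina reads.

1. Quantify extracts by fluorometry and dilute to 1 to 5 ng/µl.
2. Run 25 µl reactions with 2 µl DNA, high-fidelity mix and 0.3 µM each adapter-tailed primer. KAPA HiFi or AccuPrime is a reasonable first choice for limiting chimeras (hybrids of two templates), which advertised fidelity doesn't predict. Start with 25 cycles, annealing at 55 °C and extending for 30 seconds.
3. Check for a band near 360 bp, then clean with 0.8× magnetic beads.
4. Add unique dual indexes in eight further cycles and clean again.
5. Quantify, pool equimolarly and check for adapter dimers. Aim for 50,000 reads per sample, and agree the PhiX spike, often 10 to 20%, with the facility.

Before the full batch, sequence about a dozen representative soils alongside an extraction blank, a no-template control and a mock community. Blanks should give few reads, and the mock should roughly match its stated composition, with few chimeras when checked against its known sequences. Test neat and tenfold diluted extracts too. Stronger amplification after dilution indicates humic inhibition, which dilution or 0.4 µg/µl BSA usually overcomes.

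The biggest change from genotyping is that these primers amplify bacterial DNA from anywhere, so use dedicated reagents, filter tips and a setup area away from PCR products. For a single small project, having the facility prepare the libraries is often cheaper.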